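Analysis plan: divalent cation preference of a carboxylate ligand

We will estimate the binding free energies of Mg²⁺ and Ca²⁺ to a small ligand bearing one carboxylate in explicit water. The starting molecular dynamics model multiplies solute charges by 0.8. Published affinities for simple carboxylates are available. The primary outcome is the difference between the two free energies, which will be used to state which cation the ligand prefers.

An unchecked difference could credit the ligand with a preference that belongs to the model. A shared factor of 0.8 can underbind Ca²⁺ and tilt the result toward Mg²⁺ by about 3 kJ/mol. This is known for acetate in SPC/E water with one parameter set, so our model will be tested first.

Each cation will be simulated with acetate under production settings for about 3 μs, using well-tempered metadynamics on ion–carboxyl carbon distance and water coordination. Separations below 0.4 nm will count as bound, with corrections for standard volume and ionic strength.

Both affinities and their difference will be compared with experiment, with and without solvent-shared pairs. Where the cutoff matters, we will match it to the experiment. Any cation still outside its range will be refitted, beginning at 0.85 for underbound Ca²⁺. Bound oxygen distances must remain near 0.21 nm for Mg²⁺ and 0.23 nm for Ca²⁺.

We will retain 0.8 throughout if it passes all three comparisons. Otherwise, we will claim a preference only after separate calibration.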